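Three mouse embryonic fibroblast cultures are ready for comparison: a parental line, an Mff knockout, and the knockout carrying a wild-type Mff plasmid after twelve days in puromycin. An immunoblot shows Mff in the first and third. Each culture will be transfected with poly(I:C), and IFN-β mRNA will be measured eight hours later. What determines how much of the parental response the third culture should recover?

Let T be total Mff and p the fraction phosphorylated at serine 146, the AMPK site. Unphosphorylated Mff supports MAVS, so the signaling pool is U = T × (1 − p).

Stable wild-type expression can raise p, leaving U small despite ample T. Because phosphorylated Mff favors fission, neither abundance nor mitochondrial shape establishes rescue.

Therefore, express wild-type Mff transiently, or fix p at zero with stable S146A, sacrificing normal AMPK regulation. Evidence is limited, so compare your phosphorylated-to-total blot ratio, a relative measure of p, with the parental value.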